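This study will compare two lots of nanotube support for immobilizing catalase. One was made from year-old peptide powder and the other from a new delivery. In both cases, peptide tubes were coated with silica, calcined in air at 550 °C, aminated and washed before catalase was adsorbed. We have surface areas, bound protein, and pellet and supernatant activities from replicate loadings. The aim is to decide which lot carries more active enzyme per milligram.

The lots will be compared directly using the existing measurements. Powder age can confound such a comparison when enzyme comes into contact with unassembled peptide, because monomers may inhibit it and stored powder may already be partly assembled. Here, calcination burned away the peptide before any catalase was added. Neither support can release peptide monomer, so no monomer controls or extra removal steps are needed.

The primary outcome will be active loading, calculated by dividing pellet activity by the product of support mass and the specific activity of soluble catalase. We will report the difference between lot means with a 95% confidence interval, treating each separate loading as one replicate and averaging repeated assay readings within it.

Bound protein and supernatant activity will show whether any gap reflects the amount captured or the activity of what was captured. We will also express binding per unit surface area. The lot with higher active loading will be selected if the interval excludes zero, and otherwise availability will decide. Conclusions will apply to these two lots only.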